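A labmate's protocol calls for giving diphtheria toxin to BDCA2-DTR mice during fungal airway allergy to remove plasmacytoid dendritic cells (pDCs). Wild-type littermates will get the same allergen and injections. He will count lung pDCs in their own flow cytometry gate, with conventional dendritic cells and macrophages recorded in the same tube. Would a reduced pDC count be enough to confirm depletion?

Compare pDC numbers per lung between the two groups, just as he intends. Counts become deceptive during repeated CD11c-directed depletion in fungal allergic lung, where rising CD64+ inflammatory dendritic cells share a broad gate with the conventional cells being lost. His line targets pDCs selectively, leaving conventional dendritic cells and macrophages unchanged, and he is counting the targeted population directly. There is no opposing gain in that gate to hide the loss. He should keep the protocol and accept a reduced pDC count as confirmation.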